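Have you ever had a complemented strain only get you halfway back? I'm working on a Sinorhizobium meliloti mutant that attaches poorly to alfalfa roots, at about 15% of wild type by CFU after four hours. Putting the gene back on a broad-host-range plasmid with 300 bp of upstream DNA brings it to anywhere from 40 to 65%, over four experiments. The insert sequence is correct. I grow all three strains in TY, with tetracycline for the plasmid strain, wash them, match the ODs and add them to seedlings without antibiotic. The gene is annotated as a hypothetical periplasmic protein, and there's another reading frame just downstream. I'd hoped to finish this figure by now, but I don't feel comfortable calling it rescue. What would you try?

I'd call that partial complementation, which is common, and first suspect the unmatched cultures. Only one strain carries a plasmid and grows in tetracycline, and either can affect attachment. Put empty vector into wild type and mutant, grow all three with selection, then give them two or three doublings without drug and harvest at the same mid-log OD. If wild type falls to the complemented level, you have your rescue. Plate the inoculum and root samples with and without tetracycline to catch plasmid loss too.

Next comes polarity on the downstream frame, especially if your mutation is an insertion. Check that transcript by RT-qPCR, and compare plasmids carrying your gene, the downstream gene and both. If only the pair rescues fully, both probably contribute, and you'll want an in-frame deletion.

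The third possibility is the wrong expression level. Extra copies of a periplasmic protein can disturb the envelope, so include wild type carrying your complementing plasmid. Poorer attachment than with empty vector suggests too much protein, while low transcript in the complemented mutant calls for more upstream DNA.

If it stays halfway, integrate a single copy at a neutral site. A consistent three- to fourfold gain over the empty-vector mutant is also publishable as partial complementation, with each experiment shown.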